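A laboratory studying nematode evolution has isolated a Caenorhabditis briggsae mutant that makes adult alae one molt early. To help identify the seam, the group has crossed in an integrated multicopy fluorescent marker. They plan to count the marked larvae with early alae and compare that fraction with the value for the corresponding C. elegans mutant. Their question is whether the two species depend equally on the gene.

Each scored larva reflects its mutation, its growth conditions and its transgene. Let p be unmarked penetrance and r the factor by which the marker changes it. Among n marked larvae, the expected positive count is n × p × r. That count cannot separate a species difference in p from a marker effect in r.

Assuming r = 1 is unsafe. In C. elegans lin-42 nulls, r is close to zero for scm::gfp, roughly a quarter for mlt-10::gfp and near one for elt-5::his-24::mCherry, although all are hypodermal. That knowledge rests on one allele and does not establish interference in C. briggsae. Wild-type carriers cannot supply r either, because their p is zero.

It follows that p must be measured directly. Rear marked and unmarked mutants with ample food, validate staging by watching molts, and grade alae by DIC as absent, partial or complete. Dividing the marked fraction by the unmarked fraction estimates r. Use Fisher's exact test for both any and complete alae, with about 20 animals each to detect gross suppression. Compare the species using unmarked values.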